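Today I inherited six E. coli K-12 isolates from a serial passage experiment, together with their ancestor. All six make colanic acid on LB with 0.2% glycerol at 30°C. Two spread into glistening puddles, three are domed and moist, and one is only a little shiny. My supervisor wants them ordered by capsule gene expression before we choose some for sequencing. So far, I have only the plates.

I am tempted to put the puddles first, but they may just shed more. The slightly shiny isolate could have much higher expression and keep its polymer anchored. I cannot flip the order either, since the evidence is sparse and activation has not been shown to cause anchoring. For today, my answer is that the order is unknown.

I will grow all seven in LB with 0.2% glycerol at 30°C to match the plates. The order may shift with growth phase, so I need exponential samples and stationary ones at 24 hours.

Harvesting worries me most, because I could tip the interesting cells into the waste. I will first spin 1 ml at 3,300 × g for 10 minutes and calculate mid-depth turbidity over starting turbidity. Wherever the liquid stays cloudy, those cells must go into the extraction too. To exclude viscosity, I will see whether the resistance survives dilution and whether added wild-type cells still pellet.

The ranking itself will come from RT-qPCR of *wza*, normalized first to 16S rRNA and then to the ancestor. I will run *rprA* alongside as a further indicator of Rcs activity.

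Next I want to know where the polymer goes. For the total, I will boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. The sulfuric acid and cysteine reaction, read near 400 nm against standards, will give me fucose. An unboiled aliquot of the same culture gets 30 minutes at 15,000 × g, and only its clear upper zone goes through that workup. I will skip filtering, as even free polymer can be caught at 0.45 µm. Cell-free over total fucose is the shed fraction, leaving the balance on the cells, although broth may not mirror agar.

Finally, I will delete *wcaJ* or *rcsB*. If capsule is responsible, both the slime and the resistance to pelleting should disappear.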